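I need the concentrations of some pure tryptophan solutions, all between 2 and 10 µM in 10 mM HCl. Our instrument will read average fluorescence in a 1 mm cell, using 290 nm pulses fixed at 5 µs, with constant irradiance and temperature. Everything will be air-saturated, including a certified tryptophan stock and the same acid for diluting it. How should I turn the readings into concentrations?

Self-absorption is what most people would ask about, but at those concentrations your short path keeps absorbance below about 0.01. A subtler point is that your pulse lasts long enough for light to redistribute molecules among forms that emit differently. In unbuffered acid, tryptophan's emission increases over about 0.5–10 µs, probably through protonation changes, and this spoils attempts to extract triplet kinetics from the dependence on pulse width.

It may well happen in your cell. To bias a concentration, however, it would have to differ between standards and unknowns. Yours share the acid, pulse and irradiance, and the tryptophan is too dilute to alter the pH, so brightness per molecule changes equally in both.

Use an ordinary calibration line. Dilute the stock in your acid to 2, 4, 6, 8 and 10 µM, subtract an acid blank from every reading, and interpolate the unknowns.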